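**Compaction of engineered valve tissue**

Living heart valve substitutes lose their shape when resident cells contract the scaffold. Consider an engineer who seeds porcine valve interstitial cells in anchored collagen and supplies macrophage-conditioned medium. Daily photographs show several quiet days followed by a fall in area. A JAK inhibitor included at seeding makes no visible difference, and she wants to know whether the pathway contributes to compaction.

An inhibitor supplied at seeding cannot be assumed to cover signaling days later. In fibroblast–monocyte gels, delaying JAK inhibition can reveal a block that immediate treatment misses. Whether valve cells behave likewise needs testing. First time the onset in untreated gels. Then give separate groups their first dose at seeding, at 24 h or later in the lag, retaining the existing medium. Compare percentage area loss with matched vehicle, and verify phospho-STAT3 suppression before accepting a negative. Repeated dosing from seeding may mislead, because early exposure could itself alter the response.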